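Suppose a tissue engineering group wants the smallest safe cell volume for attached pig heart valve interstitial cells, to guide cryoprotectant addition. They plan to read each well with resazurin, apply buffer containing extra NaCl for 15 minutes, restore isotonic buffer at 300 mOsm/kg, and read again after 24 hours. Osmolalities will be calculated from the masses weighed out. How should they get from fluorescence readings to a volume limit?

Begin with the volume. A solute that stays outside the cell draws out water until the osmolalities balance. The osmotically active volume, meaning the part that can shrink, therefore falls to a fraction 300/M of its starting value at external osmolality M.

Next consider the signal. A well's first reading, I, reflects how many viable cells it starts with. Its last reading, F, also reflects exposure, washing and growth. F/I corrects for seeding, and isotonic controls correct for ordinary handling and growth:

Yield = (F/I) / (mean F/I of isotonic controls).

Nothing here separates shrinkage injury from other losses peculiar to the solution. That matters because, in adherent bovine pulmonary artery endothelial cells, a 15-minute sucrose exposure leaves fewer viable cells than NaCl at the same calculated osmolality. Findings vary between labs, and the gap is not established for valve cells. If it applies, a salt curve would overstate their tolerance, so the group should compare the two.

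1. Make each solute up in isotonic HEPES-buffered saline with calcium and magnesium, at the intended limit and one higher level. Match them on an osmometer that covers the range.
2. Read replicate wells, rinse out the dye, and apply sucrose, NaCl or isotonic buffer for 15 minutes.
3. Restore isotonic buffer with identical washes. Image before and after, since detached and dead cells both give no signal.
4. Read at 24 hours and calculate yields.
5. If yields agree, use one solute over that range, still measuring osmolality. If they differ and cells have washed away, try gentler exchanges. If any gap remains, run both from 500 to 4000 mOsm/kg in steps of 500.

Finally, choose M below the point where the more damaging solute appreciably reduces yield. A limit of 1000 mOsm/kg, for example, would allow shrinkage to 30% of active volume. Adopt that fraction once the complete cryoprotectant protocol confirms it.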